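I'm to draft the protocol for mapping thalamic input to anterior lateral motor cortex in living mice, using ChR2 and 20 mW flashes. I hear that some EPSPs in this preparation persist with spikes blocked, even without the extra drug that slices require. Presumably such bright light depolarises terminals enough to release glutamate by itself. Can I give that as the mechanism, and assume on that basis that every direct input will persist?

No on both counts. Some EPSPs do survive 1 mM topical TTX, but their independence from 4-AP is less firm, and its cause remains unsettled. My explanation is a hypothesis, and weak direct inputs might still need axonal spikes.

I'll add 100 µM 4-AP to the TTX in several cells that lose their EPSPs, retaining it only if something comes back. Then I'll check the 5 ms cutoff against survival, timing pre-drug responses to 10% of peak. If it splits the groups, I'll infer further connections from latency alone.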